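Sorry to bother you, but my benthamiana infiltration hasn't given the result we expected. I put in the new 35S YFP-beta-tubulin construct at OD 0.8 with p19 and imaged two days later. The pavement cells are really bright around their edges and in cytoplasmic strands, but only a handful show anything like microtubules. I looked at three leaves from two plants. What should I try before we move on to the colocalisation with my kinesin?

This looks most like overexpression. Bright edges and strands are the typical pattern of soluble protein in a vacuolated cell, and 35S at OD 0.8 with p19 can make far more tubulin than the cell can incorporate. The few cells with filaments suggest that the fusion can work.

First check your focal plane, because a section through the middle of a pavement cell looks like this even with a good marker. Take a short stack in 0.5 µm steps from the outer surface of the lower epidermis, using a high-NA water lens and choosing the dimmest expressing cells. Use a freshly cut piece away from the syringe mark, fill its air spaces with water and avoid pressing the coverslip, since damage can depolymerise microtubules.

Next, infiltrate at OD 0.05, 0.1 and 0.3 without p19, with your original mix as a separate patch on the same leaf. Repeat on three plants and look at about 36, 48 and 72 hours. If possible, include a proven marker such as mCherry-MAP4-MBD. If filaments emerge as expression falls, you have your answer. If only the proven marker works, suspect your construct, so sequence it and check the linker and tag position. If both fail, look at plant health, mounting and optics.

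Tagged tubulin often gives mediocre contrast in transient assays, so I would give this one or two rounds. After that, move to a UBQ10 promoter, a stable tubulin marker line of benthamiana, or simply the MAP4 marker. Keep that one dim, because it can bundle microtubules and may affect kinesin binding.

You can infiltrate the kinesin alone in the same experiment to learn its pattern and check for bleed-through. Pair it with a well-separated colour, since GFP and YFP overlap badly. If it decorates filaments that disappear after about an hour in 20 µM oryzalin, but persist in a DMSO control, you already have good evidence of microtubule association.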